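Biofilm imaging is meant to measure bacteria held together by their own matrix, and does so by detecting dark patches. When viruses burst cells in the culture, though, even mutants without matrix form dark clumps, hiding their defect. Whenever two groups reach the same appearance by different routes, a real difference can vanish.

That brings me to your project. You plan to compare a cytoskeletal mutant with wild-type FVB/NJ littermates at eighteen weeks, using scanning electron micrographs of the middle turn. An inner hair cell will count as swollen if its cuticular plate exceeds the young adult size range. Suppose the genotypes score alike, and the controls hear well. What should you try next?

Size, like darkness, says nothing about contents. Here it is the controls that may supply the misleading objects. Wild-type FVB/NJ plates can expand and develop a small knob by about four months while hearing remains good, an unexplained change known from one colony. You could wrongly dismiss your mutant.

Bacterial clumps can sometimes be excluded by size, but no such cutoff is established for plates. Reset your criteria using the eighteen-week controls, then examine radial sections of both genotypes by transmission electron microscopy. Normal older plates remain homogeneous and dense. Look in the mutants for plates that are discontinuous or shifted to the cell border beneath a protruding apex.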